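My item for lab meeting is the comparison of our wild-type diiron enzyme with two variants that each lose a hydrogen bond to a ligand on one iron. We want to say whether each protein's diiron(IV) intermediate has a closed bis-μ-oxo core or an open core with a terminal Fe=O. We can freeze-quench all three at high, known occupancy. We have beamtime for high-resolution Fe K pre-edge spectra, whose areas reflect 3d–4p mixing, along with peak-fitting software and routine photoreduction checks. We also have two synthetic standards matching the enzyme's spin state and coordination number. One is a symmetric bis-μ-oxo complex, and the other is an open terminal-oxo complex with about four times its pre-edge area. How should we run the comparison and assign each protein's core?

It's tempting to put each protein on a scale between your two standards and pick the nearer end, so let's see what could spoil that. Mixtures could, but you know the occupancies and can correct for them. Photoreduction is already being checked. Spin state and coordination number both affect the pre-edge, but your standards match those.

So what actually produces the fourfold difference? The area grows when the iron site loses inversion symmetry and 4p character mixes into the 3d orbitals. A short terminal Fe=O does that very well, but the mixing doesn't require the oxygen to be terminal. A closed core with one short and one long bridge bond at each iron should gain intensity too. Your low standard is both closed and symmetric, so the pair can't tell you how much of the difference comes from opening and how much from unequal bonds.

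Now think about what the mutations do. Removing a hydrogen bond to a ligand on just one iron changes that ligand's donation, makes the irons less alike, and can pull the bridging oxygens off centre. You could get a larger pre-edge with the ring intact, and it would look exactly like mutation-induced opening. I can't say that distortion would cover the whole fourfold gap, but it needn't do so to push a protein past your midpoint. Even wild type has no obligation to be symmetric.

Would better peak fitting rescue it? It would sharpen the areas without telling us their cause. We need something that follows ring closure more directly, and the iron separation does. From known structural chemistry, bis-μ-oxo cores sit around 2.7 to 2.8 Å, whereas open, singly bridged cores are usually 3.3 Å or longer.

I'd therefore give part of the beamtime to EXAFS on all three intermediates and both standards, and assign cores from positively fitted Fe–Fe distances. Collect the pre-edges as planned, but report them as measures of local distortion. If a protein gives no convincing distance, leave its core unassigned, however large its pre-edge.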